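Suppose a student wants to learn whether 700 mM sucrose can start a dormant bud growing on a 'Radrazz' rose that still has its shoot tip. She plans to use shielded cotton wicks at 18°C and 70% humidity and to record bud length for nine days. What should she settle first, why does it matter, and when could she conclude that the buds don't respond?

Feeding through a cut leaf rachis comes first.

1. How is that done? She removes all but the two leaflets nearest the stem, immediately immerses the central stalk's cut tip, and keeps it submerged.

2. Why abandon the wick? Evaporation crystallizes sugar along even shielded cotton at 300 mM or more. Delivery might suffer, although that is unproven.

3. When is a negative believable? She should supply about 3% of the sucrose as ¹³C-sucrose, sample stems on days four and eight, and accept it only if enrichment exceeds that of plants fed water identically.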